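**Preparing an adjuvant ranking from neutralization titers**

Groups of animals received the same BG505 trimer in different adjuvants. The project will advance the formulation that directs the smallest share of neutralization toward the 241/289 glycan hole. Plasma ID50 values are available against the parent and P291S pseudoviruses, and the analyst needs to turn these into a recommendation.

Ranking by P291S loss could penalize an adjuvant for C3/V4 antibodies, which that mutation also blocks. First compare separate 241, 289 and 465 knock-ins with C3/V4 mutants, marking ID50 drops exceeding twofold. Base hole scores on 241 sensitivity with C3/V4 changes tolerated, checking footprints for fusion-peptide binding. Drops at 357–360 or 396 indicate the C3 region. Within it, glycan 339/392 dependence without 241 sensitivity supports C3/V4, while sensitivity to only the 465 knock-in tentatively supports C3/465. Score each component of mixed plasmas before ranking.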